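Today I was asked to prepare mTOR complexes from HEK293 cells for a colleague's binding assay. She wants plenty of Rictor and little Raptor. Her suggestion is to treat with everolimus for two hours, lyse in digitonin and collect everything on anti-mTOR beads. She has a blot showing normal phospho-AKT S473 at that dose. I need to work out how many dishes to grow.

Most people would scale up from the untreated Rictor yield, trusting the normal phospho-AKT. But brief everolimus can reduce recovered Rictor along with Raptor, since continued signaling does not guarantee that a complex survives extraction. I could lose yield and gain little purity. That behavior is best documented in fibroblasts, so I will run matched pilots in our cells first. For each partner, I will divide its ratio to precipitated mTOR with drug by that with vehicle. If both fall similarly, I will drop the pretreatment and capture Rictor directly.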